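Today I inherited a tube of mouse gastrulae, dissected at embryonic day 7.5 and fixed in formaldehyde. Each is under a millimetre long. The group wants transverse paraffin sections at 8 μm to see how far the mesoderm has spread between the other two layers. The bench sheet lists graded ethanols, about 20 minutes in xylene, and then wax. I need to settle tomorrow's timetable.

Yolk-packed embryos can need far longer clearing than their size suggests. With Xenopus gastrulae I would use 12–16 hours of xylene before an hour in 65°C wax, which reportedly improves cutting, perhaps because alcohol leaves yolk slowly. But these are mouse embryos, and they have no dense yolk mass. I have no reason to risk making their thin layers brittle overnight. I will follow the bench sheet: dehydrate, clear for about 20 minutes until translucent, infiltrate and embed. I will cut one first, then carry on with the rest.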